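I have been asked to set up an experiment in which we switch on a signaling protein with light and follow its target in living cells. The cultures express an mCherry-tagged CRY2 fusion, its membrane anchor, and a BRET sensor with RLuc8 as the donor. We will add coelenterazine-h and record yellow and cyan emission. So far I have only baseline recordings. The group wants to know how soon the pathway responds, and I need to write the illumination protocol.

My first thought is to use CRY2's absorption peak, around 450 nm, but the reporter will receive that light too. Light near 440 nm can suppress RLuc8/coelenterazine-h emission for up to about two minutes, and a few seconds totaling 1 to 2 mJ/cm² can be enough.

I cannot count on the ratio to cancel this. If cyan loses a fraction c and yellow a fraction y, yellow/cyan is multiplied by (1 − y)/(1 − c). Losing a tenth of the cyan alone would look like an 11% response, exactly when I expect signaling to start.

The decision that matters most is therefore to stimulate off the peak, where CRY2 still responds and the reporter is spared.

1. I will begin with one 100 ms pulse at 490 nm and about 55 µW/cm², through a filter narrow enough to block light near 440 nm.
2. I will focus and pick fields by mCherry, so that CRY2 stays off until the pulse.
3. I will calibrate dose, meaning irradiance times duration, on our microscope. I want the lowest dose that reliably sends mCherry from cytoplasm to membrane, which confirms activation without BRET.
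4. I will give that same pulse to cells containing sensor and substrate but no CRY2. Their ratio should stay flat. Cells left in the dark could not expose an effect of light.
5. I will plot each channel separately. A sudden cyan dip that recovers within two minutes is suspicious, but real energy transfer also lowers cyan, so the cells without CRY2 must decide.

Should our construct require light near 440 nm, I will minimize the dose, time recovery in the control, and drop the affected frames. The evidence is limited to HeLa cells, 490 nm is not a proven optimum, and brief, weak 440 nm pulses may be harmless. I will repeat the control whenever we change luciferase, substrate, or photoreceptor.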